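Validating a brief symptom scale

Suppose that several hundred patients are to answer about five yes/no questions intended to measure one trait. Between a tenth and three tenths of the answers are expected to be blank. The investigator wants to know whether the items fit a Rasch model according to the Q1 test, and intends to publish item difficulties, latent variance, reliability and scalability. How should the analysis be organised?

The choice that matters most is what to do with the blanks. It seems natural to predict each from the model and round to yes or no. After one such pass, however, Q1 at the 5% level rejects a true model about one time in five with a tenth of the answers missing, and more often than not with 20–30% missing. Completely random blanks offer no protection. Most of the excess comes from the rounding, and cycles of refitting and rounding do not cure it.

Begin, therefore, by leaving the blanks empty. Fit by marginal maximum likelihood, letting each patient contribute the answers given, and calculate scalability H pairwise. Latent variance and difficulty spread will be nearly unbiased. Reliability will be somewhat lower, and false rejection runs at about 10% when a fifth of the answers are absent.

If a full table is required, estimate each ability θ and difficulty δ, and compute p = 1/(1 + exp(δ − θ)). Enter yes when a fresh uniform random number between 0 and 1 falls below p, and no otherwise. A workable rule is to do this only for patients who answered more than half the items, retaining the others' observed answers. Drawing brings false rejection close to 5%, but removes one to two thirds of the variance of the difficulties.

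Next, repeat Q1 on fully answered forms, where false rejection stays around or below 5%. A pass counts for little, because the smaller sample may miss real misfit. If skipping depends on the trait, this subset also biases mean ability and difficulty spread, and once such skipping reaches 20–30%, none of these approaches gets every index right.

These behaviours are known from simulated five-item scales. To check your design, generate many datasets from the unimputed fit, delete answers at your rates, both randomly and by ability, and compare rejection rates and estimates with those before deletion.

Publish difficulties and latent variance from the unimputed fit, and drop no item before seeing whether its misfit persists with draws or complete cases.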